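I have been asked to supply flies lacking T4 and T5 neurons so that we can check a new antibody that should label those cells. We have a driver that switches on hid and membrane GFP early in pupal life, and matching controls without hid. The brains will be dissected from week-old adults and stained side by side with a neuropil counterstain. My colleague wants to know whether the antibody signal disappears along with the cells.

I will confirm the loss in week-old adults, comparing GFP relative to counterstain against controls of the same age. Would I need pupal brains too? I would if we were testing how these cells influence development. Hid can take days to remove pupal neurons, leaving perhaps half their membrane signal two days after onset despite nearly complete adult loss, so I would then choose a driver by its loss during the process. But this test only needs the cells absent at dissection. If the adults show that, I will use our driver and go ahead.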